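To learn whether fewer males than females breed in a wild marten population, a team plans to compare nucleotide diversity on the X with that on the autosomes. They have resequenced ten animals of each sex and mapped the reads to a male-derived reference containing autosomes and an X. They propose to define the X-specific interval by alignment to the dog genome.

The comparison assumes correct linkage, but a reference lacking a named Y can hide megabases of it in either compartment, whatever the dog alignment suggests.

Reads accumulate in proportion to copies. After autosomal normalisation, female depth divided by male depth is therefore 2/1 for X-specific sequence, 2/2 for autosomal or pseudoautosomal sequence, and 0/1 for Y. Mismapping lifts that zero, so flag ratios below about 0.3.

Compute this window by window, keeping uncovered sites. Confirm flagged blocks by male-specific PCR and mask them before estimating diversity. Withhold ambiguous windows too, because some Y escapes the cutoff.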